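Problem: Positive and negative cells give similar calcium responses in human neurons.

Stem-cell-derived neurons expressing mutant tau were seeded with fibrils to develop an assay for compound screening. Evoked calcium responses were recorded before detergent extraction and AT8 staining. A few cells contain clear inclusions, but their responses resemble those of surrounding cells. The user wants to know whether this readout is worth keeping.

Both groups may be affected. In P301S transgenic mouse neurons, extraction can mask extensive seed-induced AT8 staining. Results differ across labs and may not carry over to human cells, so check directly.

Before abandoning the readout, compare the surrounding cells' responses with unseeded cultures of the same line. Then stain seeded and unseeded wells without extraction. If AT8 discriminates, adopt that preparation and count diffuse or punctate early pathology separately. If both stain heavily, as viral overexpression can cause, identify inclusions by MC1, pFTAA or extraction and leave out the early category.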